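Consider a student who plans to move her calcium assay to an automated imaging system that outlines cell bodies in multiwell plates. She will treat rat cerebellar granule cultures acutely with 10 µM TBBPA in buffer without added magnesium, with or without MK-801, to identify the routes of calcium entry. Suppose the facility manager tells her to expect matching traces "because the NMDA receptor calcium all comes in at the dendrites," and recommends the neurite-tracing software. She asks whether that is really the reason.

Dendritic entry is a possible explanation, but it has not been shown. What is established is that, under these conditions, MK-801 leaves the somatic rise unchanged although TBBPA drives substantial NMDA receptor-dependent influx. Another possibility is that entry is slow and so well buffered that free calcium barely changes. In that event, tracing neurites could miss it too.

Uptake of ⁴⁵Ca detects the influx under either explanation. The student should image several concentrations and use sister cultures to check each negative result. After five minutes with or without 0.5 µM MK-801, each well of four million cells receives 1 µCi ⁴⁵CaCl₂ with TBBPA or vehicle. Ten minutes later, the cells are washed in ice-cold calcium-free medium containing 2 mM EGTA, dissolved in 0.5 M NaOH, and counted by scintillation.

Evoked uptake is the count with TBBPA minus the count without it under the same pretreatment. This matching matters because MK-801 removes about half of basal uptake. Wherever the blocker lowers evoked uptake but spares the somatic rise, she should report NMDA receptor-dependent influx that the imager missed.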